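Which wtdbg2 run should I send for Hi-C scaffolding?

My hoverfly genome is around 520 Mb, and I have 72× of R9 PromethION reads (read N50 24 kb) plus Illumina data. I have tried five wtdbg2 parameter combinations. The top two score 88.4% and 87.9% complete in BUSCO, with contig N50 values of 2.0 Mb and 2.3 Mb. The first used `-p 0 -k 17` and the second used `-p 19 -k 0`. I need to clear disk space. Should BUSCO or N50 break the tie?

Don't delete either until you know which genes each contains. Your first run seeded overlaps with ordinary k-mers and your second with homopolymer-compressed ones. These probably detect different overlaps, so two drafts scoring about 88% can be missing different genes and breaking at different sites. If so, merging can beat both on both of your measures.

1. Make sure the runs are comparable. Use `-x ont` for each. At your depth, `-L 15000` is reasonable, but reduce it if it leaves too little coverage.

2. Run BUSCO the same way on both, then compare identifiers. This is the check that matters most:

```
awk '$2=="Complete" || $2=="Duplicated" {print $1}' first/full_table.tsv | sort -u > first.ids
awk '$2=="Complete" || $2=="Duplicated" {print $1}' second/full_table.tsv | sort -u > second.ids
comm -13 first.ids second.ids | wc -l
```

Divide that count by the number of BUSCOs searched for an approximate upper limit on the gain. Expect to get less.

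3. Align the assemblies and see whether contigs from one run across contig ends in the other. If the second offers neither genes nor joins, just keep the first.

4. Otherwise, give quickmerge the first as query, since it is more complete. Start with `-ml 10000` and `-l 2300000`, the second assembly's N50.

5. Evaluate the output and both parents at the same level of polishing, because consensus errors lower BUSCO scores. You want more complete genes and longer contigs, with little extra duplication and a size near 520 Mb. A higher N50 alone could just mean wrong joins.

6. Polish after merging, for example with three rounds of Racon and three of Pilon. Then purge haplotigs with thresholds from your coverage histogram.

7. Use Illumina k-mers to spot absent or doubled sequence, and correct misjoins from the Hi-C contacts.

The evidence for this is thin and does not extend to high-accuracy reads. Include Flye in step 5, since it may win without any merging.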